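A dish of soil pseudomonads sits under an ultraviolet lamp. Give it the customary heavy dose and you may find hardly any induced mutants, although a small dose produces plenty. Probably the heavy dose kills too many of the cells you hoped to count. Notice what is general here: the treatment that creates a product can also take it away.

Now try a problem from nanotechnology.

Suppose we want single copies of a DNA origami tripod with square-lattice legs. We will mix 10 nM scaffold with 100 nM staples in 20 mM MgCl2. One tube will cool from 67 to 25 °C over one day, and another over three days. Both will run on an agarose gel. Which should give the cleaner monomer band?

Both tubes get a generous treatment, and nobody has tried a modest one. When making a product finishes early and losing it continues, extra treatment only costs you. Warm time is our ultraviolet dose, and single tripods are our countable mutants. Nothing dies, of course. Finished tripods probably cling to one another. So expect similar monomer bands, with the three-day lane likely to be dirtier. You might call the one-day program optimal when both overshoot.

No analogy tells you when folding happens, so you need this fact: even elaborate origami can fold in one to four hours, across a few degrees, sometimes above 60 °C. Staying warm afterwards seems chiefly to build aggregates. Follow light scattering while you cool one degree every half hour, and mark the steps with large rises. Your program is then fifteen minutes at 67 °C, those steps alone, and a quick drop to 4 °C. Allow ten to thirty minutes for fast steps, and about an hour where the signal keeps climbing.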